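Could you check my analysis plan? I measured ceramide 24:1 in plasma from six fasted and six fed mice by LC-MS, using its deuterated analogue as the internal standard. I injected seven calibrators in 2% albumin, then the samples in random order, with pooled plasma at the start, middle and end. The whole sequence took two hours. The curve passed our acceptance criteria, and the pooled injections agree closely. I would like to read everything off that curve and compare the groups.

Your single curve is appropriate. Ratios of lipid to deuterated standard can drift when work stretches across plates or days, and then each sample needs a curve injected near it. Your sequence lasted two hours, so every sample already has one, and the pooled injections support a steady response.

Fit R = a + bC with 1/C weighting, where R is the area ratio and C is concentration. Calculate C = (R − a)/b for each mouse, confirm that the values fall within the calibrated range, and compare fasted with fed as planned.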